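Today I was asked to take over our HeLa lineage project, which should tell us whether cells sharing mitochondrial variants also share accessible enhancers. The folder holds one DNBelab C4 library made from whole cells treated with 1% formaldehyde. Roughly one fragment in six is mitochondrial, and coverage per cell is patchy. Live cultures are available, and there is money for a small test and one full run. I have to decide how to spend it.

Most people would sequence deeper or try less formaldehyde. Deeper sequencing pays for more of an inefficient library, and I have no evidence that lighter fixation helps. Formaldehyde transfers poorly from 10x to C4, perhaps because crosslinked protein blocks the polymerase in droplets. My first move is therefore methanol, which does not crosslink. I expect a mitochondrial share above half and stronger enrichment at transcription start sites.

Each spin takes 5 minutes at 4°C. Freshly washed cells go into 1 mL of precooled absolute methanol for 10 minutes on ice. I spin at 300 × g, gently take them up in 1 mL of cold PBS, and repeat the spin. The pellet then gets 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with neither Tween-20 nor digitonin. Next I add 1 mL of wash buffer (that recipe minus NP-40, at pH 7.4), spin at 400 × g, and wash two more times. The cells finish in PBS with 1% BSA for DAPI counting and tagmentation.

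The case for methanol rests on little data, so I will check my test against the old library. I also want a human–mouse mixture, aiming for mitochondrial contamination below 1% and mixed droplets near 2%. An ordinary nuclei preparation at comparable depth will show whether peak profiles are preserved, and about 30% of insertions should fall in peaks.

After aligning with nuclear mtDNA copies masked, I calculate mapped read pairs per cell as target depth × 16,569 / (mtDNA fraction × usable bases per pair × nonduplicate fraction). The remainder must supply several thousand unique nuclear fragments per cell. Even then, very rare variants cannot define lineages until an assay more sensitive than Sanger confirms them.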